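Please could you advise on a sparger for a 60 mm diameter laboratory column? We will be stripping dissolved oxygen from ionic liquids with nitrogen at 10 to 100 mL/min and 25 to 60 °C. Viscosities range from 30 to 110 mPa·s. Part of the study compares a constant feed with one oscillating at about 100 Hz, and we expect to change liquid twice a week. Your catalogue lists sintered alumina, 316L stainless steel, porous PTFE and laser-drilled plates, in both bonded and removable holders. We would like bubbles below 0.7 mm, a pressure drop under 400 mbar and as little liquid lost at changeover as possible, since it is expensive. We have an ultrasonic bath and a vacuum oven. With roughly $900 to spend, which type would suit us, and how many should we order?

Sintered alumina in a removable holder is the best fit, ideally a disc 25 to 30 mm across with pores around 10 µm. Ionic liquids generally wet it well, which helps bubbles detach small. Prices permitting, order four discs and two holders, so one assembly can run while the other dries, with two discs spare.

Expect roughly 120 to 250 mbar to open the pores, plus flow losses. Bubbles below 0.7 mm are plausible at lower flows, but test 100 mL/min in your most viscous liquid first, as coalescence may take you over. A wider disc would help there.

Choose 316L if breakage is a concern, though wet halide-containing liquids can corrode it. PTFE tends to give larger bubbles through poorer wetting. Drilled plates damp pulses less, but are unlikely to meet your size target at full flow. For 100 Hz, keep the feed line short and rigid and the space beneath the disc small.

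With each liquid, finish all constant-feed runs before the disc sees any oscillation, including tuning. Pulses can draw liquid into the pores and leave constant-feed bubbles smaller, possibly until the disc is dried, understating the oscillator's effect. Start each independent repeat with a clean, dry disc and check that the original size returns.

To save liquid, mount the disc flush with the base, since each centimetre of column holds 28 mL. Start the nitrogen before filling and leave it on while draining. At changeover, sonicate the disc in a miscible solvent such as ethanol, rinse and vacuum dry at about 80 °C. Evaporating the first rinse recovers much of the retained liquid. Specify PTFE seals, as some ionic liquids swell elastomers.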